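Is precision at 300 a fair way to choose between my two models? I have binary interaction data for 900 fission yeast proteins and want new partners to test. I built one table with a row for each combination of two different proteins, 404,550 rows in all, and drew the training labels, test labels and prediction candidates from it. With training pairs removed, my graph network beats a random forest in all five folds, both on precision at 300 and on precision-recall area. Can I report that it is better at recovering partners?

Best answer: Yes, for this dataset your comparison supports that.

The case in which I would hesitate is a benchmark that also lets each protein pair with itself. Homodimers are often far more common among self-pairs than interactions are among other pairs. A model can then fill its top ranks from the diagonal, score well, and even pass a bench test, while saying almost nothing about who binds whom. In that case you would count the self-pairs in each list and compare the models separately on and off the diagonal.

Your table rules this out. It contains combinations of two different proteins, and 900 × 899/2 is exactly 404,550. Since labels and candidates all came from that table, neither model could have earned a single hit from a homodimer. There is nothing to mask or rerank.

Report both metrics with their spread across folds, and include the customary degree-product baseline so readers can see what well-connected proteins alone would achieve. Then take the graph network's top candidates to the bench with your positive and random reference pairs.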